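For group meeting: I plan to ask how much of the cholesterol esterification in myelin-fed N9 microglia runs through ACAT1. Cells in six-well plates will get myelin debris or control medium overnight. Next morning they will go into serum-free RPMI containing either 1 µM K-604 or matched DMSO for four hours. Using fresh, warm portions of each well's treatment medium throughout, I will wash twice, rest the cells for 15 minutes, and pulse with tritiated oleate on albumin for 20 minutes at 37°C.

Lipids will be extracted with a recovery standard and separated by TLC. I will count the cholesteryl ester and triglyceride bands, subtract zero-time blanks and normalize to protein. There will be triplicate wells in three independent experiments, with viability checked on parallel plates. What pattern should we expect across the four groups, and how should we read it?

Myelin delivers a large cholesterol load, and overnight should be long enough for some to reach ACAT1 in the endoplasmic reticulum. We therefore expect the most labelled cholesteryl ester with myelin plus DMSO and considerably less in unfed cells. K-604 should bring both down to low levels, with the larger absolute drop in fed cells. We can be fairly confident of that order, though less so of the magnitudes.

Could inhibition fade before the pulse? K-604 is reversible, so washing in plain medium would risk restoring activity, but our washes, rest and pulse all use treatment medium. Esters stored overnight are unlabelled, so they will not mask the effect, and 20 minutes leaves little time for hydrolysis of new product. Serum withdrawal may shift cholesterol traffic, but drug and vehicle wells share it.

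Fatty acids from myelin could dilute our tracer and make us underestimate the stimulation by feeding. That should largely cancel when we compare drug with vehicle within a feeding condition, and the triglyceride band will help reveal altered oleate handling. Steady or slightly higher triglyceride labelling with K-604 would support selective inhibition, whereas a fall in both bands would send us to the viability plates. At 1 µM the drug should largely spare ACAT2, but it may leave some ACAT1 active, so residual counts need not imply a second enzyme.

We should run the experiment as planned, calculating the fraction inhibited within each feeding condition and treating the three experiments as our replicates. If K-604 removes most of the myelin-induced increase while triglyceride labelling and viability hold, we can conclude that ACAT1 carries most of that esterification, with the inhibited fraction as a probable lower bound on its share.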